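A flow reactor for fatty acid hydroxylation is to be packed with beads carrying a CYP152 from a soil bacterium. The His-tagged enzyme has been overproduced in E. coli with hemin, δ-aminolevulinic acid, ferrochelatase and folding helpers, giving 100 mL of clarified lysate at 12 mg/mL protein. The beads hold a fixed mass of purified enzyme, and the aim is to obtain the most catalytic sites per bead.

Catalytic sites equal bound molecules multiplied by heme occupancy. Bead capacity fixes the first factor, so improve the second. Protein synthesis can outpace heme insertion even in supplemented cells, so direct purification may leave half the molecules empty. Many still accept heme in lysate, bringing occupancy near 0.75 and giving about 0.75/0.5 = 1.5 times the sites.

Accordingly, add 0.02 mg hemin per mg of lysate protein, here 24 mg, and incubate for 16 hours. Centrifuge, purify on Ni-NTA and desalt before immobilizing. A proportional activity gain is unproven, so compare with beads carrying untreated enzyme.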